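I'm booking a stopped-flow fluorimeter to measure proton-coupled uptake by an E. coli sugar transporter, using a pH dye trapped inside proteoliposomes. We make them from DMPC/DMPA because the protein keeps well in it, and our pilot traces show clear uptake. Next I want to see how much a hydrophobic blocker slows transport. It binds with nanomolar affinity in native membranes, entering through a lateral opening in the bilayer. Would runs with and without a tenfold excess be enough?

The usual pair of runs assumes that a tight binder in excess must reach its site, but lipids that support transport can still mask inhibition. Your blocker has to travel through the membrane whichever instrument you use. In DMPC/DMPA, the two traces may nearly overlap, and you could need around thirty times more compound than in native-like lipids. Poor penetration may be why, though the evidence is slim and your factor could differ.

Make a second batch in POPE/POPG (4:1) at the same lipid-to-protein ratio, and confirm that it transports. Dose both batches from equimolar to at least 300-fold, since stopping at 100-fold could miss the response. Preincubate for an hour at room temperature, and express initial rates relative to each batch's solvent-only rate.

For every dose, calculate the maximum membrane mole fraction as blocker/(blocker + lipid), in moles. Heavy loading can damage vesicles, so test protein-free ones for proton leakage too. Do your final kinetics in the mixture that responds to a low dose, in preference to forcing a response with more blocker.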